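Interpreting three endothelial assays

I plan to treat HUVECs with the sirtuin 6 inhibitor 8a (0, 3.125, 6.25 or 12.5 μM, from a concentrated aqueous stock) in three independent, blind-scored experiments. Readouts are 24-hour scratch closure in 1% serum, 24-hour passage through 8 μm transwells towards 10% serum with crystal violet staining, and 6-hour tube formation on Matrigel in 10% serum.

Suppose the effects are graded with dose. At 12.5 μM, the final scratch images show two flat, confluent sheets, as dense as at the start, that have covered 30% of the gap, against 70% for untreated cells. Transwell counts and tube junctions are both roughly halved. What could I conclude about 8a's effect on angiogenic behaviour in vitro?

The telling detail is that the sheets remain flat, confluent and as dense as at the start after 24 hours at the top dose. Dying cells would lower all three readouts, but toxicity sufficient to halve them should leave rounded cells, holes and a thinning monolayer. The scratch is also your harshest test, since HUVECs are more vulnerable in 1% serum and there is less protein to bind the compound. Cells that tolerate this are unlikely to die within 6 hours in 10% serum on Matrigel. Slower division is a poor explanation too, as little occurs in low serum or during so short a tube assay.

You could therefore conclude that 8a dose-dependently inhibits angiogenic behaviour of HUVECs in vitro, reducing migration and network formation without overt cell loss. At 12.5 μM, scratch closure falls to about 43% of the control value, in good agreement with the halving of transwell passage and tube junctions. Attributing this effect of the compound to sirtuin 6 itself would be a separate experiment.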